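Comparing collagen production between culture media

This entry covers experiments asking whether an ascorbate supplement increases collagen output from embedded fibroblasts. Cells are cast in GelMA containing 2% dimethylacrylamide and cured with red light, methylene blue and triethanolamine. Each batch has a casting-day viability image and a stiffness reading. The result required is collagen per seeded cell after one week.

The customary bench cure and quick warm rinse expose warm cells to toxic dimethylacrylamide, most of which can remain free after setting. Delayed deaths then masquerade as low collagen output.

1. Mix fresh cells into cooled, still pipettable precursor, and chill all groups equally long. Chilling stiffens certain GelMA gels, and stiffness can influence collagen production.
2. Photocure at 4 °C, where the monomer is much less damaging. Because curing slows, first establish that a blank gel holds together for an hour at 37 °C.
3. Wash twice at 4 °C, for ten minutes each, with 3 mL per 50 µL gel. This draws monomer out before the cells warm.
4. Change to the test media, and only afterwards incubate, so that extracted monomer is discarded.
5. Take new stiffness readings, because the room-temperature values may no longer apply.
6. Stain spare gels on days 0, 1 and 7 before interpreting collagen, as casting-day images overlook later losses. Include bench-cured gels, since cold protection rests on narrow evidence.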